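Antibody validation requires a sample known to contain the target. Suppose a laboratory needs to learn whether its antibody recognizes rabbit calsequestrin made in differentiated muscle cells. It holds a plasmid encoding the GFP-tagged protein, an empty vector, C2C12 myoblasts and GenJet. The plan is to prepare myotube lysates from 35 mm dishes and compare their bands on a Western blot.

The cells must still fuse after receiving the DNA, and this requirement determines the protocol. GenJet's recommended suspension transfection may serve for undifferentiated myoblasts, but it produces sparse, small myotubes with little expression. A faint band could then be wrongly blamed on the antibody.

Use an intact myoblast sheet that covers about 95% of the dish. Prepare 200 µL serum-free DMEM containing 2 µg plasmid and 8 µL GenJet, and rest it for 15 minutes at room temperature. Aspirate the culture, add 200 µL fresh serum-free DMEM, and distribute the complexes drop by drop. Hold at 37°C for 20 minutes before adding 2 mL warm growth medium. Following a 3.5-hour incubation, rinse with PBS and introduce differentiation medium with 2% horse serum and 1 µM insulin. Replace it every day.

Day 7 is a provisional harvest date, because these conditions rest on small-scale work with a single myosin fragment. Inspect the cultures for elongated myotubes, and blot samples from several days for GFP before judging the new antibody.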